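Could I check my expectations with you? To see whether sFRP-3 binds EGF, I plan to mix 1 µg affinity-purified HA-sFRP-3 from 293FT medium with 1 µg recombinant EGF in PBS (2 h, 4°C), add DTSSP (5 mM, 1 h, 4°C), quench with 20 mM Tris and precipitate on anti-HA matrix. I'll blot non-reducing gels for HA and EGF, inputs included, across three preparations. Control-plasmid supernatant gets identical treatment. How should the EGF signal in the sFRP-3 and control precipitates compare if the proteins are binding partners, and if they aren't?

The anti-HA matrix captures sFRP-3, so EGF should be recovered only if it is bound or crosslinked to it, or sticks to the matrix. PBS is compatible with DTSSP, Tris quenches the remaining reagent, and non-reducing gels preserve the disulfide in its spacer. A linked complex should therefore survive to the blot.

One concern is that 5 mM DTSSP could join proteins that merely collide. Assuming a volume of roughly 50 to 500 µl, both proteins are at low micromolar concentrations or below. An ester attached to one protein is then much more likely to hydrolyse or react with a neighbouring amine than to meet a free partner. Random linking might give a trace on a long exposure, but is unlikely to give a substantial, discrete band. The control supernatant measures matrix sticking and carried-over contaminants, so a very faint adduct would additionally merit comparison with an unrelated HA-tagged protein.

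Another concern is that EGF has few amines. Human EGF has two lysines and its N-terminus, whereas mouse EGF has only the N-terminus. This could lower the crosslinking yield, but blotting needs only a small fraction of the 1 µg input, and a stable unlinked complex can also co-precipitate. It mainly means that a negative result cannot exclude weak binding with unfavourable geometry.

If the proteins are partners, the sFRP-3 precipitate should contain clearly more EGF than the control, consistently across the three preparations. Crosslinked EGF should run with an HA-positive band roughly 6 kDa above sFRP-3 alone, probably around 40 to 50 kDa, perhaps with larger complexes and some unlinked EGF near 6 kDa. If they are not partners, both precipitates should show similarly absent or faint EGF, although HA-sFRP-3 is recovered and EGF is present in both inputs.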